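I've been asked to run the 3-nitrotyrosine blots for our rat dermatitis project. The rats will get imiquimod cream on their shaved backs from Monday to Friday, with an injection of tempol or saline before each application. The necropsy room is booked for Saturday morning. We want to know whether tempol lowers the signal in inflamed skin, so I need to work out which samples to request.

I would normally take Saturday's skin, but a day's wait could hide a response. In imiquimod-treated mice, tempol lowers this skin signal within 30 minutes, yet diseased levels return by 24 hours, even while daily dosing reduces macrophage influx and discomfort. That isn't established for rats, so I should sample both times. I'll request skin snap-frozen about 30 minutes after Friday's injection, from tempol and saline rats matched for time since injection and cream. Separate tempol and saline groups can keep the Saturday booking to show whether any decrease lasts.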